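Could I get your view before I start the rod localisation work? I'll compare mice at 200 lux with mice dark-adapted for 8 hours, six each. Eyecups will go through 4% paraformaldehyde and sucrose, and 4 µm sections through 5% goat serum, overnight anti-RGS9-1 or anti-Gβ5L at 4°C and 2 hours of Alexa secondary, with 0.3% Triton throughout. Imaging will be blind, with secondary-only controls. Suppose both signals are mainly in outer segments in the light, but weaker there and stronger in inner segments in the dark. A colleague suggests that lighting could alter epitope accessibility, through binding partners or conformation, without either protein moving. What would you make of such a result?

An RGS9-1 molecule spends its time tightly bound to Gβ5L and tethered to membrane by R9AP. In light it repeatedly meets activated transducin, and fixation could preserve contacts that Triton will not undo. Masking is therefore conceivable, and two antibodies against one complex are not fully independent witnesses.

However, masking in dark outer segments would not brighten inner segments. A stationary complex would have to become hidden in one compartment and exposed in the other, at epitopes on both subunits. The obvious masking partner, activated transducin, should also weaken outer segment staining in the light, opposite to the result. Redistribution explains the pattern more simply.

The complex remains in a responsive cell during dissection and the first minutes of fixation. Room light then could start reversing the dark state, so those steps belong under infrared. Such exposure would tend to shrink the difference rather than create it.

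The likeliest reading is light-dependent redistribution of both proteins, provided the inner segment gain is absolute at identical, unsaturated settings. Masking could affect its apparent size, and eight-hour endpoints cannot separate transport from some contribution of local turnover. Immunoblotting serial tangential sections would measure the shift independently of native epitope accessibility.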